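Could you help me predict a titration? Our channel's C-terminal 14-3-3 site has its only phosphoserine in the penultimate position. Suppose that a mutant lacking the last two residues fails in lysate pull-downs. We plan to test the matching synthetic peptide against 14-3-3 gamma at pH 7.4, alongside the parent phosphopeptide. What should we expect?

Predicting one activity from a mutant's overall failure can be risky, because an edit may disable a second activity and exaggerate the first loss. Stripping aromatic residues from the protein TDP43 to prevent droplets, for instance, also removes separate support for RNA splicing.

With your kind of tail, deleting just the last residue impairs phosphorylation, disguising a roughly 3- to 23-fold affinity loss as a knockout. Synthesis reveals the remaining binding by supplying the phosphate. But that requires a serine to carry it, and your two-residue deletion removes the serine itself.

So take the pull-down at face value, and expect no appreciable specific binding. Run your ordinary titration, with 10 nM labelled peptide and protein up to 100 µM. The parent should give a binding curve, while the shortened peptide should stay near baseline.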